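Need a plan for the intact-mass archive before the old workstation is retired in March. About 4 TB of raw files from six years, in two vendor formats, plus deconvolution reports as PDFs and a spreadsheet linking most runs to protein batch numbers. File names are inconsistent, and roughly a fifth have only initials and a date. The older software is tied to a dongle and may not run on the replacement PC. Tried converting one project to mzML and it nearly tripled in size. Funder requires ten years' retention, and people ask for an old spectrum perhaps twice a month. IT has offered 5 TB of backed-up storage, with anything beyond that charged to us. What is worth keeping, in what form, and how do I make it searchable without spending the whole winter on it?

Keep all the raw files in their native formats, along with the PDFs and spreadsheet. They fit in 5 TB, and sorting out what to discard would cost more time than it saves. Skip bulk mzML conversion, and budget separately for new data.

Copy everything now with folder names and timestamps intact, verify it with checksums, and make it read-only. Include methods, sequence lists and software installers. Ask IT to confirm that the backup is held separately, and check when the funder's ten years start, since it may be at grant end or publication.

For searching, don't rename anything. Have a script build one spreadsheet with a row per run, giving path, acquisition date, instrument, and the sample name and operator from the file header where readable. Join your batch spreadsheet to it, then extract the PDF text so that protein names and masses are searchable too. That should take days rather than months. For the poorly named fifth, take what the headers and reports give you and resolve the rest from notebooks on request. At two requests a month, only runs behind publications deserve manual work now.

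The real deadline is the dongle. Before March, test files of both formats, including the oldest, on the new PC using ProteoWizard's msconvert and SeeMS, with UniDec for deconvolution. All are free, and if they work you can convert on demand. If one format fails, export it while the old software still runs, as summed spectra across the protein peak if full runs are too big. Ask the vendor about transferring the licence, and keep a disk image, the dongle and ideally the old PC offline.

I would also make mzML copies of published runs, using zlib compression and gzip to limit the growth. Keep them as profile data, which deconvolution generally needs. Finally, write a one-page README and have a colleague retrieve five old spectra with it before the workstation goes.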